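A brain imager who finds low spinal fluid protein alongside high white matter diffusivity naturally assumes a biological link. Yet enlarged fluid cavities possibly produce both, diluting the protein while adding fluid signal to the scan.

Microscopists face something comparable. A scarce protein gives a speckled super-resolution image, which probably weakens its correlation with a membrane marker. Making more protein can then pass for moving it to the same places.

Both results can be driven by a quantity nobody meant to measure.

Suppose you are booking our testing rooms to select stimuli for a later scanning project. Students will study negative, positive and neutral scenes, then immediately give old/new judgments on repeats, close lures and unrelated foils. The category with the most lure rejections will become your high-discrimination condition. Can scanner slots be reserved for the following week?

Your counterpart to cavity size or protein abundance is how often the studied scene fails to surface. Each such failure can raise the rejection count, so you risk spending scanner time on the most forgettable category.

Please revise the selection session first. Cavity volume can be entered as a covariate later, but a recorded "new" won't show whether the person detected a change or retrieved nothing. Ask for old, similar or new, and keep foils in every category. Select on P(similar | lure) − P(similar | foil), which can favour emotional scenes where "new" responses favour neutral ones. Reserve the scanner once you have that ranking.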